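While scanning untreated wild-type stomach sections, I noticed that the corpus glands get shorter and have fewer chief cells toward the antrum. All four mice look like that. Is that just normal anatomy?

Yes, that's normal. Mouse corpus glands shorten and lose chief cells toward the antrum, passing through a transitional zone of mixed glands. Parietal cells thin out too, and the bases become mucous in character. Seeing it in all four untreated mice fits well.

It mainly matters for sampling:

- Cut longitudinal strips from forestomach to duodenum along the same curvature, since the greater and lesser curvatures differ.
- Score well-oriented glands at a consistent distance from the limiting ridge, so that position doesn't masquerade as chief cell loss.
- Leave the transition out of metaplasia counts, because its gland bases can normally carry both GIF and GSII.

If the boundary is hard to place, a gastrin stain will mark where the antrum begins.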